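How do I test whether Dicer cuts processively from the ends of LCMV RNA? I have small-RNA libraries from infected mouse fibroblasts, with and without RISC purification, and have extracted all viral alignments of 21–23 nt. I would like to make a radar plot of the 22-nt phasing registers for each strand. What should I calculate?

First separate out reads that start at a terminus with a non-templated 5′ G. Find them by soft-clipped alignment, counting clipped bases toward length. These largely Dicer-independent fragments are typically 20 nt, but longer versions enter your selection even after RISC purification. Their shared start can masquerade as phasing.

Leave all other terminal reads in, as probable Dicer products are concentrated among them. Then plot 5′ positions modulo 22 per strand, for whole segments and the terminal 100 nt, with and without the G-bearing reads. Make sure no single sequence explains the winning register.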